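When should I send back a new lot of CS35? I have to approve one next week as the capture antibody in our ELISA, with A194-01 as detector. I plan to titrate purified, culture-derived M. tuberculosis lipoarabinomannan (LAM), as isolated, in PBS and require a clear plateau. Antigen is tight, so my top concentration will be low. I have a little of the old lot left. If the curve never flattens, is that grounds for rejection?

You could end up blaming good antibody for the state of your antigen. Native LAM saturates this pair at around 8 to 10 times the concentration that deacylated LAM does, likely because esters conceal epitopes.

Incubate some in 0.25 N NaOH (try two hours at 37 °C), neutralize and desalt. Include a mock-treated control matched for recovered carbohydrate. Compare both lots as capture antibodies, since directly coated deacylated LAM gives poor CS35 signal. Return the new lot only if it clearly trails the old on the same treated antigen.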